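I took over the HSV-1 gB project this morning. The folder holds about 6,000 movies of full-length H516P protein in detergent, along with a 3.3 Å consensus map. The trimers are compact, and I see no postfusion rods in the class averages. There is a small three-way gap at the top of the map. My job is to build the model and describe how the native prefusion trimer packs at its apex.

Particles on a grid show whichever shape the construct favors. Closed gB needs a straight central helix just as postfusion gB does, so H516P favors the kinked, open, primed state. My gap probably reflects that opening. I will instead extract full-length wild type in DDM/CHS at pH 8, expecting roughly four-fifths closed, and isolate the straight-helix, sealed-apex particles by 3D classification. That expectation rests on limited evidence, so I will count the states myself. If I need uniformity, I will use the S392C/A527C disulfide without any proline.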